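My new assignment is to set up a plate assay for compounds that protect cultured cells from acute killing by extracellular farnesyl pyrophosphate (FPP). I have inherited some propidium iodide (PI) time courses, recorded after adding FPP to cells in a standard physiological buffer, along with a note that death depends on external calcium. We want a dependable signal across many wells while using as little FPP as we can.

PI uptake in these experiments needs calcium, but FPP can precipitate in calcium-containing buffer, so the doses on my inherited curves probably overstate what reached the cells. A calcium-free stock won't fix that, because the two still meet in the well. I need to give the cells time with FPP alone and use calcium as the starting signal. For P815 cells, that should lower the threshold to about 10 µg/mL, a three- to sixfold saving.

I'll begin with two washes in calcium-free PBS, then resuspend in 0.9% NaCl containing about 2.5 µg/mL PI. Each well gets 100,000 cells in 80 µL and 20–30 minutes with its test compound, followed by a baseline reading near 531 nm excitation and 632 nm emission.

Next comes the part that matters most. I'll mix in 20 µL of 5× FPP in saline and leave every well for exactly 10 minutes, during which fluorescence should not move. Then I'll mix in 2 µL of 100 mM CaCl₂ to reach 2 mM. Reading starts immediately and repeats about every 30 seconds for an hour, with each trace divided by its baseline.

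The dose response is steep, so I'll pilot 6, 9, 12, 18 and 30 µg/mL and screen at the lowest dose that works reliably. Any new cell type gets retitrated.

Neither FPP nor calcium should cause uptake alone, and 100 µM triphenylphosphine oxide should protect. I'll keep potassium low, since high levels suppress death, look for precipitate by microscope, and rule out calcium chelation for each hit.

I can't be certain that order explains the whole saving, because saline also lacks magnesium, potassium, glucose and pH buffering. My pilot will therefore include both orders in saline. Nor will I quote these doses as tissue potency, which calls for calcium throughout.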